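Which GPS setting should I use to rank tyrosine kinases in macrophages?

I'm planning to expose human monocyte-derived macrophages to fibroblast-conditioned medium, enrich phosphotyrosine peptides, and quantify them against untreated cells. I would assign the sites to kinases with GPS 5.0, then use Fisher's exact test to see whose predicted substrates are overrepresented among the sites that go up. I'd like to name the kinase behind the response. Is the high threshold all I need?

Best answer: Run the enrichment twice, once at the 4% false-positive rate and once at 15%. In GPS 5.0, the predicted substrate sets of human tyrosine kinases grow more alike as you tighten from 15% to 4%, even for distant relatives such as CSF1R, JAK1 and PTK2. With only the high threshold, you could name CSF1R on evidence that fits the other two just as well.

Keep the increased sites and the background the same in both runs. For each enriched kinase, list the increased sites behind its score and see which other kinases are assigned those sites too.

Don't simply switch to 15%. Its sets are more distinct, but they contain more false positives, and it hasn't been shown to find the responsible kinase more reliably.

Report the two rankings side by side. If a kinase is enriched in both on sites largely its own, make it your lead. If its signal comes from sites that several kinases share, name all of them as candidates.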